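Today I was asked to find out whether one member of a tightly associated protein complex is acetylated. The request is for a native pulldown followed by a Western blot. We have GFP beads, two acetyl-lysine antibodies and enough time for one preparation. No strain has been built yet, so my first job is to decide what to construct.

My instinct is to tag the subunit in question, but a terminal tag, even a small one, might suppress its acetylation while the cells look healthy. I could not trust a blank. I will therefore tag a stable partner that migrates elsewhere and read the untagged target's band, confirming its identity by mass spectrometry and dividing its signal by the amount recovered. The evidence for this risk comes from just one protein, so mine may tolerate a tag. Before ever relying on a fusion, I will compare it with the untagged form.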